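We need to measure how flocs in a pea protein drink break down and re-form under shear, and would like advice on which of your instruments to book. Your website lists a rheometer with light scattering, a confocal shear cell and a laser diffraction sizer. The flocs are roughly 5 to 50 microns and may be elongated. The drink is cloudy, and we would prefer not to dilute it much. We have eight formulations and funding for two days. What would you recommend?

I'd book the confocal shear cell for most of the two days. It shows floc size and shape directly and tolerates cloudy samples, although you may only see a few tens of microns deep.

1. Before the visit, send one sample to check staining and imaging depth. Rhodamine B at about 0.001% is a usual starting point for protein and adds negligible dilution.
2. Spend the first morning setting the protocol on your two most different formulations. Try a 500 micron gap, five minutes of rest, two minutes each at 1, 10 and 100 per second, then 15 minutes of recovery. If images blur, capture them immediately after stopping.
3. Run all eight at a fixed temperature, allowing about 45 minutes each with cleaning. Image several fields at the same depth, as far from the glass as is practical.
4. Use the remaining time for fresh repeats of the most important comparisons.

The rheometer is the better choice if texture is your main concern, or if imaging fails, because viscosity tracks breakdown and recovery undiluted. Its light scattering will probably suffer from the cloudiness. I'd skip laser diffraction, since dilution and pumping alter fragile flocs, and the analysis assumes spheres.

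Bring about 50 mL of each at the same age, and invert gently before loading. Check for settling during recovery, which can look like flocs re-forming.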